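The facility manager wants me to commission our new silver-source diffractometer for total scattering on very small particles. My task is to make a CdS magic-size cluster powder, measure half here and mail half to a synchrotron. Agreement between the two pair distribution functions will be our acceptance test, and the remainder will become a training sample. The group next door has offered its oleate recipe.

This test needs a specimen that is truly tiny and identical at both sites. The offered recipe risks the first requirement, because cleaning up oleate clusters can generate larger quantum dots. Both instruments might then agree nicely on crystalline features that tell me little about our performance on clusters.

I'll build the cadmium precursor from phenylacetic acid, end the heating before dots appear and incubate to a steady absorbance. Then I'll wash just enough to clear free ligand and dry briefly under vacuum. Phenylacetate has a mixed record elsewhere, so I'll follow a trial portion by UV-visible spectroscopy, requiring an unmoved band and no growing red tail.

The second requirement depends on temperature. A cool journey at 15 °C can turn 322 nm powder into the 311 nm isomer, while 50 °C can undo that. I might blame the resulting mismatch at 5–17 Å on our optics. Both halves will therefore be dried together, held and measured at matched temperatures, and scanned promptly. Each gets a final absorption spectrum before I judge the instrument.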